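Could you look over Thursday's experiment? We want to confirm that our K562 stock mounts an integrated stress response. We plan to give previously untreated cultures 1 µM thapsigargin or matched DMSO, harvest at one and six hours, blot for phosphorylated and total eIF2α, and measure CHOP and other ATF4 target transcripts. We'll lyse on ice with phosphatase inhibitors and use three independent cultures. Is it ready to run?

Most people would worry about losing the phosphate during lysis, but your cold buffer and inhibitors cover that.

What I checked was whether you are reading a response after it has had time to subside. Under a lasting challenge, living things often drift back toward their unchallenged state, probably by adapting. Fruit flies kept in cold, short days, for example, can largely stop making yolk by three weeks and then resume while still cold. In cells that live with mild stress for weeks, your markers can all look normal although ATF4 translation remains raised.

That blind spot, however, needs a weak, long-standing stimulus. Your cells will meet a powerful one for the first time, and you'll collect them within hours. These are the conditions that blots and target transcripts suit. Run it as written, looking for phosphorylation at one hour and the transcripts at six, each against its DMSO control.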